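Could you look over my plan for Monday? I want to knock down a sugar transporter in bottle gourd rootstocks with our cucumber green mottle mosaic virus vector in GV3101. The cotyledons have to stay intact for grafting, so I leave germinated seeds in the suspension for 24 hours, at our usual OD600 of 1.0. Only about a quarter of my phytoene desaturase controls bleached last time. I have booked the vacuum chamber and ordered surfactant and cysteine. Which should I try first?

Dilute the bacteria before trying any of them. An OD600 of 1.0 suits leaf infiltration, but during a day-long soak, silencing often peaks much lower, and overshooting can cost most of your silenced seedlings. Mix 40 mL of your usual suspension with 60 mL of resuspension buffer to reach 0.4. Soak for one day, sow, and score true leaves at about three weeks. Soaking alone can silence the large majority. Evidence for the exact optimum is limited, so run batches at 0.2 and 0.6 alongside to check your cultivar.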